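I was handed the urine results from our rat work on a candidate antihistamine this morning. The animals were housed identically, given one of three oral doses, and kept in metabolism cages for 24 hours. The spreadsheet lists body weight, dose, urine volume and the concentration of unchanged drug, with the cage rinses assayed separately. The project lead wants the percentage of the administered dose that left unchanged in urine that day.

Each concentration arises from a day's excreted drug mixing into a day's urine. Identically housed rats dilute it fairly similarly, so if I were choosing a marker to track dose, multiplying by an imperfectly measured volume might gain little or weaken the correlation.

But I have been asked for a fraction of the dose, which requires an amount whatever happens to R². I will multiply concentration by volume, add the drug recovered in the rinse, divide by the mass given to that rat, and multiply by 100.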